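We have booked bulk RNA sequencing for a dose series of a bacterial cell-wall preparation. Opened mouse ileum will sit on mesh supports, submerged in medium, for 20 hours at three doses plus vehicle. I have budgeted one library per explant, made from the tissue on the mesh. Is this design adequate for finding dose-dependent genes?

Budget two libraries per explant. During long incubations, villi drop off, so sequencing only what stays on the mesh can miss the responding cells altogether.

Gather the medium with cold rinses of the tissue, mesh and well. Pellet the fragments and extract them immediately, apart from the explant. Five minutes at 500 × g and 4 °C is an unvalidated starting point, so spin longer if fragments stay suspended. Fit dose responses for each fraction. Give every dose matching patch-bearing and patch-free explants, since stronger responses in villi from segments with Peyer's patches could distort the curve.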